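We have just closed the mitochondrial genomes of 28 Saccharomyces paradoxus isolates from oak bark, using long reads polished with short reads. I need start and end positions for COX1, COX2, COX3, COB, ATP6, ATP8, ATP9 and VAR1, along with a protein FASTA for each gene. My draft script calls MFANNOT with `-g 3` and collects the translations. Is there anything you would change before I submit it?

Change the flag to `-g 4`, keep only the coordinates, and add a step that translates the joined exons with table 3.

Table 3 is the right code for S. paradoxus, but it permits MFANNOT to open a gene at AUA, which is not a demonstrated initiator there. Your AT-rich upstream regions offer many such openings. The resulting proteins would probably be a few to a few dozen residues too long, although that is only an estimate from base composition. You can measure it by running one isolate both ways and subtracting the start positions.

Table 4 avoids those starts while preserving the stops and the reading of UGA as tryptophan. Its translations are unusable for your species, however, because CUN must become threonine and AUA methionine. That is why your script must make its own proteins and write `transl_table=3` into the records.

For all eight genes, look for an initial AUG and an N-terminus that lines up with curated Saccharomyces proteins. Review the COX1 and COB introns separately, as the new flag will not correct splicing mistakes.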